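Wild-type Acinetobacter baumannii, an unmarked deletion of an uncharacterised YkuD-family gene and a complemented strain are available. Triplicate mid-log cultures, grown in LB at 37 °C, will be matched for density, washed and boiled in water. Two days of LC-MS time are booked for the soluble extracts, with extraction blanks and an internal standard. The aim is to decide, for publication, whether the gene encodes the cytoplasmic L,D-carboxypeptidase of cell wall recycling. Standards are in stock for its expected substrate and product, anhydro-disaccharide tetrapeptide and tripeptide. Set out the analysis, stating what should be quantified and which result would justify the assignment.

The two standards describe a reaction that can be followed with purified enzyme, where an uncleaved substrate has nowhere else to go. In a living cell, loss of the enzyme causes that substrate to accumulate only if nothing else consumes it. Here NagZ can still remove GlcNAc from the imported anhydro-disaccharide tetrapeptide, and AmpD can still release its peptide. Mpl can then attach the free tetrapeptide to UDP-MurNAc. The resulting precursor cannot accept D-Ala-D-Ala in the normal way, so it is a likely place for the blocked material to collect.

The stocked pair could therefore be scarce and unchanged even if the assignment is correct. A change would also be ambiguous, because whole-cell extracts include periplasmic fragments, and YkuD proteins commonly act as L,D-transpeptidases that alter the wall from which those fragments come.

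The remaining design is sound. Mid-log cells are actively recycling, and boiling water recovers both muropeptides and nucleotide precursors. Density matching, blanks and the internal standard cover loading and background, while the unmarked deletion and complementation address polarity and secondary mutations. Only the target list needs to change.

Use the booked time for full-scan acquisition with fragmentation, making UDP-MurNAc-tetrapeptide the primary analyte. Quantify it alongside UDP-MurNAc-tripeptide and pentapeptide, the free tetrapeptide and tripeptide, their anhydro-MurNAc forms and the stocked pair. Compounds lacking standards should be identified by mass and fragments and reported as normalised relative abundances, comparing each across the three strains.

The supporting result is a marked, reproducible rise in UDP-MurNAc-tetrapeptide, ideally with free tetrapeptide, that complementation reverses. Together with a sequence lacking an export signal, this would justify assigning the gene to the cytoplasmic L,D-carboxypeptidase step on genetic evidence. Unchanged disaccharides would not count against it, whereas no tetrapeptide accumulation anywhere would leave it unsupported. If the pattern appears, test purified protein on the stocked tetrapeptide against a catalytic cysteine mutant. Publish it as the enzyme if only the intact protein forms tripeptide, and otherwise claim only that the gene is required for this step.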